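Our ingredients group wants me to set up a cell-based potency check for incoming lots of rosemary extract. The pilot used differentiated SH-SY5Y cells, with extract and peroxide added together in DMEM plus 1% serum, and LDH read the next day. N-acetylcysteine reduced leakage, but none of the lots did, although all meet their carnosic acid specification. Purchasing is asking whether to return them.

Carnosic acid in low-serum DMEM is what catches my eye. Its protection can disappear there yet show in Neurobasal without pretreatment. N-acetylcysteine protects in both, so its success cannot condemn these lots. I'll switch cells a day early to phenol red-free Neurobasal-A with 0.4% antioxidant-free B27 and no serum, retitrate peroxide to match the injury in parallel DMEM wells, and add nontoxic extract doses with the peroxide. Support is limited and may not extend to extracts, so I'll check with 5 µM pure carnosic acid alongside. Nothing goes back yet.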